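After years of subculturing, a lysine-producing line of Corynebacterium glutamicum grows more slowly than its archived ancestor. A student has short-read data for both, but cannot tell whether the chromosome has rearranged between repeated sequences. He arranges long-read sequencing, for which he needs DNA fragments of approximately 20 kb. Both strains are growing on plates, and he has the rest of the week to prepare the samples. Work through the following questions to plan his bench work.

Question 1. How should he open the cells, and why?

He should combine Zymolyase with mixed detergents and DTT. The envelope can survive even prolonged detergent treatment, and physical disruption tends to leave DNA only a few kilobases long. Zymolyase looks like an odd choice because its main substrate, yeast β-1,3-glucan, is missing from this bacterium. However, the commercial powder is a mixture, and the protease in it may help the detergents get through. A purified glucanase cannot be assumed to do the same job.

Question 2. What is the complete procedure?

He grows each strain overnight to saturation in 25 ml of LB and spins it for 5 minutes at 4,000 × g. He takes up each pellet in 2 ml of buffer made with 250 mM NaCl, 2 mM EDTA, 5 mM DTT, 1 mg/ml RNase A, 2% (w/v) SDS and 2% (v/v) each of Tween-80 and Triton X-100. This includes 30 units of Zymolyase 100T, or 0.3 mg at 100 units/mg. No lysozyme, proteinase K or beads are needed.

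He warms the suspension to 50°C for 30 minutes. Although yeast protocols run cooler, he keeps this stage because it is meant to favor the protease. He then moves it to 37°C for 3 hours, tilting it occasionally. Finally, he extracts with phenol:chloroform:isoamyl alcohol in a fume hood and precipitates with isopropanol, always mixing by inversion and transferring with wide-bore tips.

Question 3. How can he tell whether it worked?

The lysate should thicken, and a low-percentage or pulsed-field gel should show DNA near 20 kb. A watery lysate with little DNA points to poor lysis, whereas a smear under 10 kb points to shearing or degradation. He should measure yield fluorometrically and remember that reads may be much shorter than his fragments. The evidence is narrow and the mechanism unconfirmed, so he should keep every ingredient and run a matching tube without Zymolyase to see whether it helps.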